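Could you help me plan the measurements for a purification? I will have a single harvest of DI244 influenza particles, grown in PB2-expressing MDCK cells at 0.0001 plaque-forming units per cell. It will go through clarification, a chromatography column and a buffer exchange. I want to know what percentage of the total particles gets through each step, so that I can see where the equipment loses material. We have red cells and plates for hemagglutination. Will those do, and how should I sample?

Yes, hemagglutination is the right assay. Very low production multiplicity causes trouble when titers are used to match different batches for antiviral potency, because a batch can titer normally and still suppress poorly. You are following total particles from one harvest. A particle agglutinates red cells through its surface protein, whichever genome segments it carries, so your recovery figures are unaffected.

I would set it up as follows.

1. Mix the harvest, record its volume and keep a sample as the starting reference.
2. Sample the clarified liquid, column flow-through, washes, eluate and final product. Keep the waste from the buffer exchange too. Record every volume, since concentration alone cannot tell you recovery.
3. Store all samples alike and assay them together, using one preparation of red cells.
4. Make duplicate twofold dilution series of each. Include buffer-only wells, particularly for the elution buffer, to confirm that the cells settle normally in it.
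5. Add the red cells, wait until the negative controls have settled, and take the reciprocal of the last dilution giving complete agglutination as the titer.
6. Express each titer per milliliter and multiply by the fraction's volume to get total hemagglutination units.
7. Calculate step recovery as 100 times the units in the product divided by the units entering that step. For overall recovery, divide by the units in the original harvest. Allow for any sizable samples you removed.

Then add up the product and waste fractions at each stage. Material in the flow-through points to incomplete binding, while material missing from every fraction may still be on the column or membrane. A twofold series is coarse, so use staggered starting dilutions when you need to resolve smaller losses.

Go ahead with hemagglutination, and work first on the step that loses the largest share.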